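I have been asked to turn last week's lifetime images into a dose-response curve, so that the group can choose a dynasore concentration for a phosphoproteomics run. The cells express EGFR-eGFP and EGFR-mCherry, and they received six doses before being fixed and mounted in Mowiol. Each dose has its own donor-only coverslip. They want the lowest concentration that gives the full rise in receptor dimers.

That curve could simply track the drug. Dynasore fluoresces green and red, can outlast fixation and washing, and may drag eGFP's apparent 2 ns below 1 ns, imitating FRET. Matched donors won't cancel this, since its photon share varies with expression and quenching.

First I'll image identically mounted untransfected cells at each dose, dividing their drug-dependent counts by total counts in expressing cells to get f. The bias, f(τcell − τdrug), must be well below my expected shift. Evidence is limited, so I'll also check that acceptor anisotropy falls. If drug light dominates, I can't recommend a dose.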